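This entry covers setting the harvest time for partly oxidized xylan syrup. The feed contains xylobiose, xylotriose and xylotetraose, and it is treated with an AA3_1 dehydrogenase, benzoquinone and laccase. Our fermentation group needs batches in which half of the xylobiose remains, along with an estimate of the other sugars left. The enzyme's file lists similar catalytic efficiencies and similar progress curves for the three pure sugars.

1. Base the harvest time on a triplicate pilot of the actual syrup, with production enzyme and acceptor levels. Sugars that react alike separately may react unequally together, so the file could overestimate how much of the longer chains will survive.
2. Sample at about 1, 3, 7 and 24 hours, adjusting to bracket half conversion of xylobiose. Exhausted reactions conceal the order of consumption.
3. Quantify each sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection. Give each its own quadratic calibration, because the response is nonlinear.
4. Confirm that sugar plus acid is conserved at each chain length, since hydrolases also remove long chains.
5. Calculate f = acid/(acid + sugar), then S = ln(1 − f)/ln(1 − f of xylobiose). If S is steady, the fraction of that sugar left at harvest is 0.5^S. An S of 3 would leave one eighth. If S drifts, use the measured curves and test added acids.
6. Harvest when xylobiose reaches f = 0.5. Repeat the pilot for any new enzyme, because evidence for the extra preference is limited to one.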